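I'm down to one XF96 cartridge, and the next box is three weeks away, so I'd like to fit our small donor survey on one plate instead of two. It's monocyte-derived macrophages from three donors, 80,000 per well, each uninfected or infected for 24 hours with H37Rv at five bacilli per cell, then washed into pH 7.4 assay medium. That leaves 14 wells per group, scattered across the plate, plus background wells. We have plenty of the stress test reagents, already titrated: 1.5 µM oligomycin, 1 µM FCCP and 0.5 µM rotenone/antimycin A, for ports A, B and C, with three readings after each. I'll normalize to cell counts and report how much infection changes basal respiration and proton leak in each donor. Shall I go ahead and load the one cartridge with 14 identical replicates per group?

Six groups of 14 take 84 wells, leaving 12 for background, so we have room and ample technical replication. Scattering handles position effects, and cell counts address cell loss from infection. Three donors will not describe a population, but we are reporting each separately.

Now let's see how we get our endpoints. Basal respiration is the starting rate minus the rate after rotenone/antimycin A, and proton leak is the oligomycin rate minus that same floor. We therefore need nonmitochondrial oxygen consumption to stay steady throughout the run.

Each infected well received 400,000 bacilli, and those inside macrophages survive the wash. They respire too, and are largely insensitive to these mitochondrial inhibitors at our doses. That alone is harmless, because a constant bacterial rate subtracts out. But the bacilli also meet FCCP, a protonophore that needs no particular protein target and can uncouple bacterial membranes. If it speeds their respiration, that increase could persist after rotenone/antimycin A silences the mitochondria. We would then subtract a floor higher than the one present during the earlier readings, in infected wells only.

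We don't know how large that error would be, and it might be small. Still, it would lower both endpoints, and proton leak is small enough to be badly distorted by a modest offset. Titrating for the macrophage response does not exclude it, and 14 identical wells would all share it. What does FCCP buy us in return? It gives maximal respiration and spare capacity, neither of which we plan to report.

So let's use the one cartridge with 14 wells per group, but leave out FCCP. We load oligomycin in port A and rotenone/antimycin A in port B, with three readings after each. I'm confident this preserves both measurements while removing a risk we could not correct afterward.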